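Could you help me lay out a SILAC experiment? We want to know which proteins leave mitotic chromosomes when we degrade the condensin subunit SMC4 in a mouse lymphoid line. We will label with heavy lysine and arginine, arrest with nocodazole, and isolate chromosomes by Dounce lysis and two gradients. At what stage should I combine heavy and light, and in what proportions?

Your treatment alters the structure of the very objects you must recover. Whenever that is so, a purification can reject more of the treated material, and what went into the waste gets mistaken for something the cells never had. Crosslinking does this to a fragment of the RNA-binding protein FMRP: ordinary doses send most of it into the pellet that people throw away, probably by tying it into large networks.

Your treatment may weaken its target instead, leaving lysis and gradients to do the sorting. Unchanged proteins would then seem to have left the chromosomes. Condensin-depleted chicken cells mixed early with controls lose about half their chromosomes this way, with fragility the likely explanation, and histone normalization alone may not repair the data. I can only suspect the same of your line. A pilot comparing recovered DNA per mitotic cell should tell you.

Unless those yields agree, combine after purification. Grow extra depleted cells, aim for about 80% in mitosis, and pool roughly three separate isolations per condition. Assay each pool with PicoGreen before any SDS goes in, then mix equal DNA masses. Once you see core histone ratios close to one, divide every ratio by that of H4.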